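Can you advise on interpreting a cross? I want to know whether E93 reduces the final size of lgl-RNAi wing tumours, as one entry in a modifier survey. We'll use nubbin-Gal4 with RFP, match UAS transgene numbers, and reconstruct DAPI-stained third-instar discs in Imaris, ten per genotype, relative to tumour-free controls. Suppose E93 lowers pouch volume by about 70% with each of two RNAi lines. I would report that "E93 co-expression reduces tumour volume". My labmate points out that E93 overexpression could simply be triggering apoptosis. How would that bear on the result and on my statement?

A 70% reduction leaves 0.3 of the tumour volume, equivalent to about 1.7 fewer doublings. Over roughly three days of nubbin-driven expression, that requires a net growth deficit of about 1.7% per hour, against a growth rate of roughly 4–7% per hour for cells doubling every 10–18 hours. Modest sustained apoptosis could therefore explain the whole effect, and E93 can promote cell death. Because corpses are cleared within hours, the discs need not look full of debris. Slower division or smaller cells could give the same endpoint.

The labmate's mechanism is thus plausible, but it does not contradict the proposed statement. A tumour that is smaller because its cells died is still smaller. Apoptosis would undermine a claim that E93 arrests proliferation, restores polarity or acts selectively on tumour cells, and the sentence makes none of those claims.

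A more direct threat would be unequal growing time, since tumour-bearing larvae often delay pupariation. Timing alone would need to supply roughly a day or more of extra growth to produce a 3.3-fold difference. A few hours of staging error could not do that, so comparably staged late larvae, with ages recorded, should suffice. If E93 shortens the delay by shrinking the tumour, that is part of its effect on final size. Matched UAS numbers already address Gal4 dilution, and two RNAi lines make a hairpin-specific effect unlikely.

The result and the statement stand: "E93 co-expression reduces lgl-RNAi tumour volume by about 70% in third-instar wing discs, with each of two RNAi lines." The survey entry can add that the mechanism and tumour specificity were not tested. Cleaved Dcp-1 staining, p35 co-expression and an E93-only pouch would address those questions in a follow-up, but they are not needed to report the reduction.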